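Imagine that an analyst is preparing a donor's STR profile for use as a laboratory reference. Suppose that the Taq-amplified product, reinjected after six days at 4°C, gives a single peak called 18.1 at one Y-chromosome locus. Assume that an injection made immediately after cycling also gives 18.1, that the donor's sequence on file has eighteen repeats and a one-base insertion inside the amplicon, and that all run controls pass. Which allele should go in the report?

**1. What does 18.1 mean, and when would such a call from stored product be misleading?**

The designation means that the fragment is one base longer than the ordinary allele with eighteen repeats. Usually that reflects the donor's DNA. However, Taq remains active after cycling, and in the AGCU Y43CS kit it adds about one base to susceptible fragments that wait unfrozen and untreated. The longer peak grows beside the true allele in the refrigerator and replaces it within days at room temperature. An allele 18 can then be read as a clean 18.1. Something similar might occur in other Taq assays, so a microvariant seen only after storage deserves comparison with a fresh run. Suspicion would be strongest if the first injection gave 18 and the later one gave 18.1.

**2. Which facts decide whether this donor's extra base is real?**

The immediate injection is the key comparison. A change caused by storage develops with time, whereas this fragment already sizes as 18.1 before any storage and is the same six days later. The sequence supplies independent support. An insertion between the primer sites makes the amplicon one base longer, exactly as both injections indicate. Taq acting on the end of a finished fragment cannot account for an extra base inside the donor's sequence.

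The tidy shape of the peak would not have settled the matter, since complete conversion also leaves a single peak. Here the conclusion rests on the agreement between fresh sizing and sequence.

**3. Is any further work needed before reporting?**

No extra work is needed on account of the storage. The fresh comparison that a doubtful result would call for is already available, and another amplification would answer the same question again. The analyst should complete the normal review of the ladder, size standard and controls, file both traces with the sequence record, and report 18.1 as a real microvariant.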